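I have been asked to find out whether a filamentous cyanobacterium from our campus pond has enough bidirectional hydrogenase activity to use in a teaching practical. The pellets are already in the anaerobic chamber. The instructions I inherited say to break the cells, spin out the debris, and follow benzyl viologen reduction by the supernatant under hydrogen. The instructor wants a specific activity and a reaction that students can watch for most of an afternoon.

The chamber alone may not keep this enzyme going, since raw supernatant can stall within roughly half an hour. I'll pass it through a desalting column equilibrated with anoxic buffer, then add fresh reduced glutathione to 2.5 mM. Desalting probably removes small inhibitors or leftover oxygen, and the thiol probably helps reactivation. Together they can roughly double the peak rate and sustain activity for hours. The evidence comes from just one species, so I'll run untreated, desalted, and desalted-plus-glutathione portions of my extract before judging this isolate.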